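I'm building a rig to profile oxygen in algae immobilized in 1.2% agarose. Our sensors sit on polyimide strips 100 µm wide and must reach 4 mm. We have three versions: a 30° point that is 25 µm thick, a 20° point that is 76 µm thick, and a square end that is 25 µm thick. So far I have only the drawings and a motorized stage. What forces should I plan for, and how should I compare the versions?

Drawings alone won't predict the force. In shallow insertions, a straight crack keeps the load nearly level, whereas conical cracks compress the gel and can multiply the slope by tens or more. Friction adds to either and may matter more at depth. Steps 3 and 4 therefore deserve the most care.

1. Make a provisional prediction from tip angle and the longest dimension of first contact. That dimension is the thickness for your pointed strips and the 100 µm width for the square one. Expect straight cracks from the thin point, either kind from the thick point, and cones from the square end.

2. Run pilots to the full 4 mm in your algal gel, including the square end. Choose a load cell with generous headroom above the highest reading. Even sharp strips may need a few millinewtons.

3. Film the insertions using DiI at 2 mg/mL in ethanol, in samples you can discard. It enters cracks within seconds and leaves intact gel unstained. Track the tip as well. Penetration nearly matches stage travel with straight cracks but falls well short with cones, which would put your oxygen readings at the wrong depths.

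4. Record force on the way out. Appreciable resistance suggests friction or adhesion. You can also compare lubricated strips with bare ones, since lubrication can shrink the peak severalfold. Film both, in case it changes the cracking.

5. For every run, fit the slope before puncture, Ki, and after puncture, Ke, then calculate φ = Ke/Ki. Values under roughly 0.3 suggest straight cracks in short insertions. Larger values do not establish cones, because friction raises φ too.

6. Sort runs by observed crack type before averaging, and flag any that switch partway down.

Experience differs between labs, and your depth and gel make these predictions extrapolations. Check them against the pilot footage before choosing a sensor.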